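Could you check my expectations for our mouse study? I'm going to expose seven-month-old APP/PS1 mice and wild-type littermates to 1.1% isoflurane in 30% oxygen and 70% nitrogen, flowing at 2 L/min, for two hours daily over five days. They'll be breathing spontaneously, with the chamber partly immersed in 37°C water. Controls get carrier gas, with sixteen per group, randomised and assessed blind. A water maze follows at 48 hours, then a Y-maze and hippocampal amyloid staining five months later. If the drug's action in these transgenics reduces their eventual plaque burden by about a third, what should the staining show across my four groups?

I'll start with what the stain needs. Plaque staining was developed on tissue containing aggregated human amyloid beta. Your transgenics make the human peptide and should have plenty of deposits at twelve months. Their wild-type littermates make mouse amyloid beta, which essentially doesn't form plaques at this age, so they have no burden for isoflurane to reduce. In the transgenics, plaques should still occupy a modest fraction of the hippocampus, so I don't expect stained area to saturate and conceal a one-third difference.

Next I wonder whether unventilated anaesthesia could cause enough hypoxia or carbon dioxide retention to alter deposition by itself. To cancel or mimic your effect five months later, the disturbance would probably have to be substantial and repeated. But 1.1% isoflurane is a little below the usual mouse MAC of about 1.3 to 1.4%, and mice generally breathe adequately at that depth. Some mild carbon dioxide retention is plausible, while 30% oxygen gives a margin against hypoxia. A mouse produces only roughly 1 to 2 mL of carbon dioxide a minute, so 2 L/min keeps rebreathing small even with several in the chamber.

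Cooling is the other possibility, since anaesthetised mice lose heat quickly and hypothermia affects Alzheimer-related biochemistry. Your 37°C bath addresses that, and I see no reason to expect a temperature change large enough to rival the drug effect.

I therefore expect abundant hippocampal plaques in the carrier-gas transgenics and about two-thirds of that burden in the isoflurane transgenics, for example 2% of the area against 3%. Individual values will overlap, but sixteen per group gives you a reasonable chance of resolving that difference. Both wild-type groups should show essentially no plaques and be indistinguishable from each other.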